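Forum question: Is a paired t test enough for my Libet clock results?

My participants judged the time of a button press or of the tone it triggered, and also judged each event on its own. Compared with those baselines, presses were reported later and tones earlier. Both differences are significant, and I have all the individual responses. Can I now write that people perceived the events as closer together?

Best answer: Not yet. Occasionally reporting the wrong event also pulls both averages inward, by about the error rate times the delay. Slipping on 4% of trials at 250 ms would give 10 ms each.

Fix two normal distributions from each person's baselines, placing the tone's at its delay. Fit their untrimmed responses as (1 − p) × requested-event density + p × other-event density. Compare AIC against a baseline-only null and causal-inference models, treating gaps under about 2.5 as ties. Report p, and show results with and without people favoring the mixture.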